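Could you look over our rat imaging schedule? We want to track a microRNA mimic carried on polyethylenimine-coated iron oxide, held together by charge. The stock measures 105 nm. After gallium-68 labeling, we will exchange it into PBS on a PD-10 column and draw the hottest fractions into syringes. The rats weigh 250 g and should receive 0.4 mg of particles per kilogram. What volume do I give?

Add a filtration step before settling on a volume. Desalting into PBS can itself clump charge-assembled particles into micron-sized aggregates, which may lodge in lung capillaries and mimic delivery there. Your stock measurement cannot reveal this.

Pool the fractions where radioactivity and particle signal coincide, then pass them through a sterile 0.22 µm PVDF syringe filter. Budget for losing about a fifth. Measure the filtrate's activity per milliliter, and read its particle concentration against standards of the same particles. Each rat needs 0.1 mg, so the volume in milliliters is 0.1 divided by that concentration in mg/mL. The filtrate may be twentyfold weaker than your stock, so check that the volume is permitted and carries enough activity. Check radiochemical purity by thin-layer chromatography too.

Practice first with nonradioactive gallium, sizing after labeling, desalting and filtration. You need one final population, well below the pore size, with a polydispersity index under about 0.3. Experience with this approach comes from one siRNA platform, so confirm recovery and microRNA retention yourself.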